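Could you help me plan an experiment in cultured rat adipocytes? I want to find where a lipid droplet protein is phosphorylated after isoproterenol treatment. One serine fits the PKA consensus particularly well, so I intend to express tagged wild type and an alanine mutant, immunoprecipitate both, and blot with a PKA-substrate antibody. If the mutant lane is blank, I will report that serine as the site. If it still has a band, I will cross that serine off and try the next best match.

A motif antibody gives one band for all the phosphorylated sites it recognizes on a protein, so removing a real site can leave the band standing. This happens with SIK2 overexpressed in mouse hepatocytes, where the glucagon-induced signal survives single substitutions and disappears when three or four sites are mutated together. Your crossing-off rule could discard every real site in turn. Whether your protein needs combined mutations is unknown, so set up the first blot to find out.

1. Express both constructs near the endogenous level, because overexpression may let minor sites sustain the band.
2. Treat each with vehicle or isoproterenol, immunoprecipitate, and run all four samples together.
3. Divide each phospho-signal by the total tagged protein recovered. For each construct, subtract the vehicle ratio from the isoproterenol ratio, then compare the two differences.
4. If wild type responds and the mutant's induction falls to background, conclude that your serine is needed for the signal. If induction persists, keep the serine on your list and continue.
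5. Look for other responsive sites by mass spectrometry of treated and untreated protein. Consider partial consensus matches as well as perfect ones.
6. Confirm the candidates on the endogenous adipocyte protein, for example with site-specific antibodies validated against the corresponding alanine mutants. A site can respond on an overexpressed protein without responding consistently on the native one.
7. If you also want to name the kinase, use inhibitors or knockouts, with a known substrate as a control. The word PKA on the antibody tube does not identify it.
8. Combine alanine substitutions at the responsive sites, and blot these constructs beside wild type and the single mutants, with and without isoproterenol. Report the set that removes the induced signal, together with the independent evidence for each site.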